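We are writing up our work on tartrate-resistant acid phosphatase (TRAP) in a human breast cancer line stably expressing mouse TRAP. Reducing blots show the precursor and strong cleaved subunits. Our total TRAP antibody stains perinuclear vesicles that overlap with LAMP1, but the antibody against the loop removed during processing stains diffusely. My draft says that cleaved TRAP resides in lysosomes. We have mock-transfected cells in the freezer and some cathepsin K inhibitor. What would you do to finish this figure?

Thaw the mock-transfected cells, because your sentence depends on how they stain. Vesicles positive for total TRAP and negative for the loop can occur in cells with no detectable cleaved TRAP. The loop can adopt open and closed conformations, so it may be present yet inaccessible after fixation. Your blot shows that cleaved protein exists somewhere in the cells, but cannot place it in those vesicles.

First, run the mock lysate on a reducing blot. You need visible precursor and no detectable cleaved subunits. Do not substitute the inhibitor for this control, since TRAP cleavage can continue when cathepsin K is blocked.

Second, grow at least three independent cultures of each line. Stain for total TRAP, the loop and LAMP1, and collect z-stacks under identical conditions.

Third, measure each TRAP stain in two ways. In summed stacks, calculate the coefficient of variation, 100 × standard deviation / mean pixel intensity, within each cell's cytoplasm with the nucleus excluded. Higher values mean more punctate staining. In the unsummed volumes, calculate Pearson's correlation with LAMP1.

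Fourth, average by culture and compare the total-minus-loop gap between lines. If the mock cells retain the gap, it cannot identify cleaved TRAP. If only the cleaving cells show it, your claim gains support, and you should confirm it by blotting isolated lysosomes or using an antibody specific for the cleaved end.

Finally, check both antibodies on knockout cells and verify that each recognizes human and mouse TRAP, since your lines differ in that respect. Masking is an inference from one cell background, and cleaved protein below the blot's detection limit remains possible.

If the mock cells show the mismatch or prove unsuitable, change the draft to read, "LAMP1-positive vesicles contain TRAP lacking an accessible loop epitope, which may represent cleaved TRAP, masked precursor, or both."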